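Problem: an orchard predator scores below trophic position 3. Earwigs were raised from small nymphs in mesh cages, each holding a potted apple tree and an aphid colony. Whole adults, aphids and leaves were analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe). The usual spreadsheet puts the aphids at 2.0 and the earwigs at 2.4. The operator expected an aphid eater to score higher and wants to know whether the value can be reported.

Diagnosis: A predator can score falsely low when it is a spider. Spiders appear to add only about 1.9‰ to the Glx−Phe difference of their food, against the usual 7.6‰, which costs them about 0.75 of a level in the standard calculation. These animals are earwigs, and their food chain contains no spider step. The spider constant should not be borrowed for other predators, so the ordinary calculation stands.

Action: Apple is a C3 plant, so use a producer difference of −8.4‰:

Trophic position = 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64

Check that the measured leaves are reasonably close to that baseline. The aphid score already suggests that they will be. Carry through the measurement error, along with standard deviations of 1.6‰ for the baseline and 0.6‰ for enrichment.

Report 2.4 with its uncertainty. Earwigs eat plant tissue as well as aphids, and a mixed diet places an animal between levels 2 and 3. Adding 0.75 would hide that plant feeding.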